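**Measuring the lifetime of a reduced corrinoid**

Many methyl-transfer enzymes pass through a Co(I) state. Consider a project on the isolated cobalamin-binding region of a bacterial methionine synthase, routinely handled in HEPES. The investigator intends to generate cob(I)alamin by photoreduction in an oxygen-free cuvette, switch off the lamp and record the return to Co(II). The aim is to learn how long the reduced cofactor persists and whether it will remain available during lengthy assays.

A decay curve records the behaviour of a protein and its solution together. Repeating it establishes precision, but cannot separate their contributions or justify blaming the loss on residual oxygen.

The photoreceptor CarH illustrates the point. In the isolated B12-binding domain from Thermus thermophilus, and in its H132A variant, anaerobic Co(I) is shorter lived in Tris than in phosphate. Those proteins should simply be transferred to phosphate when Co(I) is wanted. The finding does not establish how methionine synthase behaves, or what HEPES does, so the present project needs a direct comparison.

1. Divide a single preparation in two, so that differences between batches cannot affect the result.
2. Exchange one portion thoroughly into phosphate and the other into the usual HEPES. A provisional phosphate formulation is 50 mM sodium phosphate, 100 mM NaCl, pH 7.5.
3. Bring both to the same pH and ionic strength. Equal buffer concentrations do not ensure equal ionic strengths, so adjust the salt. Keep temperature, degassing, illumination and any photoreduction reagents identical.
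4. Prepare several sealed cuvettes of each. After illumination, monitor Co(I) at 388 nm and Co(II) at 475 nm.
5. Determine each half-life, and compare the difference between buffers with the scatter among replicates.

A consistent difference demonstrates a buffer effect while leaving its mechanism open. The buffer with the longer half-life is then the one to use. Matching half-lives call for a check of seals and degassing, since oxygen can drive both decays and conceal a difference. Agreement that survives this check does not prove either buffer inert, as both could be limiting the lifetime, but it gives no reason to leave HEPES.

Schedule the assays around the half-life in the buffer selected, and state that buffer, its concentration, the pH and the temperature wherever the value appears.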